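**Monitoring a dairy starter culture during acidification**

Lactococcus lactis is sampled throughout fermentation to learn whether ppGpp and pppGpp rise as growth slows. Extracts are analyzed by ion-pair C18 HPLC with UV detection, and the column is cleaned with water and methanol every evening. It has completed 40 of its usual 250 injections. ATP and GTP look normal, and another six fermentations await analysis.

Add a routine flush with 50 mM EDTA, pH 8.0, if the column tolerates that pH. By 30–50 injections, ppGpp can split and read low while ATP looks fine, probably from divalent metals that methanol leaves behind. Start with every 20–25 injections, rinse with 5% acetonitrile before and after, and re-equilibrate. Onset is uncertain for this organism, so watch a ppGpp standard's shape. Washing may still leave ppGpp and pppGpp unmeasurable. If realistic spikes in extract cannot be quantified, measure both separately by strong anion exchange.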